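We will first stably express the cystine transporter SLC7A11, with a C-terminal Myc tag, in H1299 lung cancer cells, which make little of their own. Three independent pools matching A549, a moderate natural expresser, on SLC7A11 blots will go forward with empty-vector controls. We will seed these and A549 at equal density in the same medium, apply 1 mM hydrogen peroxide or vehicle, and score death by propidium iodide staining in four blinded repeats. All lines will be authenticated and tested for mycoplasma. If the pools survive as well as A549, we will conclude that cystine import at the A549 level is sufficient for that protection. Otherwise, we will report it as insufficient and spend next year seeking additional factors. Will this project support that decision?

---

Propidium iodide will tell you which cells have lost membrane integrity, and the blot will tell you how much SLC7A11 protein the lysates contain. Your conclusion concerns cystine import, which neither measures.

The death comparison itself looks sound. Cells consume peroxide, so the effective dose depends on cell number and medium, but you have matched both. Integration effects and scoring bias are also unlikely to mislead you, given three independent pools, empty-vector controls and blinded repeats. The two lines differ in many other ways, including the KEAP1 mutation that keeps NRF2 active in A549, but additional defences are exactly what a test of sufficiency should reveal.

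The difficulty is treating equal bands as equal transport. SLC7A11 works at the plasma membrane, paired with SLC3A2, and imports cystine in exchange for intracellular glutamate. A whole-cell blot also counts protein that is unpaired or held inside the cell. H1299 may supply different amounts of the partner or of glutamate, and the C-terminal tag could alter trafficking or activity. All three pools would share any such defect, so their agreement would not expose it.

Suppose the pools matched A549 on the blot but imported a third as much cystine. They might die even though import at the full A549 rate would have saved them, and you would spend a year pursuing a conclusion you had never tested. Better survival than the empty-vector cells would show some activity without establishing a match. Conversely, pools importing more than A549 could give a misleading verdict of sufficiency.

As designed, the project cannot support that decision. I am confident of the gap, though the rates may turn out to match. Before the peroxide experiments, measure initial uptake of labelled cystine in the pools, empty-vector cells and A549, with and without erastin to isolate the SLC7A11 component. Choose pools that match A549 on that rate per cell, and their survival will then be a fair basis for planning next year.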